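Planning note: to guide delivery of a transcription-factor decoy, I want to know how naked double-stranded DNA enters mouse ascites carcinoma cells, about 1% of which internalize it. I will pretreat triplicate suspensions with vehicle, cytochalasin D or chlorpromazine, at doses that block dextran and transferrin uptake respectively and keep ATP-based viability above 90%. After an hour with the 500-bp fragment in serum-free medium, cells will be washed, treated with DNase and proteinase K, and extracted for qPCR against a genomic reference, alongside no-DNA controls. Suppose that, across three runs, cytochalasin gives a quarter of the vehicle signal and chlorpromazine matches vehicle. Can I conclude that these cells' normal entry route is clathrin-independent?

Your conclusion rests on chlorpromazine having no effect, since actin disruption can impair clathrin-mediated uptake as well as macropinocytosis. Surface-bound DNA is an unlikely explanation for the signal after DNase and proteinase K, and the genomic reference corrects for differences in cell recovery. The transferrin result shows that the drug works, at least in the bulk population.

However, chlorpromazine does more than block clathrin. It is a cationic amphiphile that inserts into membranes and can make them leaky, especially without serum protein to bind it. It also accumulates in lysosomes and can raise their pH, which could preserve DNA that vehicle-treated cells would degrade. Either effect could add amplifiable fragment while the normal route is blocked.

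This matters because only about 1% of your cells normally take up DNA. If chlorpromazine stopped uptake in those cells but admitted a similar amount into another 1%, the qPCR would match vehicle. ATP-based viability above 90% cannot exclude a change that small. DNase should clear the fragment from permanently leaky cells, but would miss it in cells that had resealed. Close cancellation across three runs would be something of a coincidence, which favours your reading, but qPCR scatter could hide a rough cancellation, and repeating the same dose repeats the same bias.

The useful test is therefore whether uptake survives a clathrin block that lacks these membrane effects. I would deplete AP-2 and image a labelled fragment together with transferrin, comparing against control-depleted cells. If the usual rare population still internalizes DNA while those same cells fail to take up transferrin, you would have much stronger grounds.

For now, you can report that DNA accumulation is cytochalasin-sensitive and not reduced by chlorpromazine. The risk that chlorpromazine masks a clathrin contribution is too substantial to call the normal route clathrin-independent or design the decoy's delivery around it.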